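A little Smad6 mRNA, injected into a sea urchin egg, blocks BMP signalling, and the embryo's ciliary band spreads over its back. Slightly more also suppresses responses to a second signal, Nodal, probably through related machinery. Now the band spreads everywhere, and you might blame it all on BMP.

Or take mirin, which inhibits a DNA-degrading enzyme. When it restores reversed replication forks in repair-deficient cells, people conclude that those structures were being destroyed. But it also affects a competing restart pathway, possibly causing more to form. In each case, one tool does two things and we read them as one.

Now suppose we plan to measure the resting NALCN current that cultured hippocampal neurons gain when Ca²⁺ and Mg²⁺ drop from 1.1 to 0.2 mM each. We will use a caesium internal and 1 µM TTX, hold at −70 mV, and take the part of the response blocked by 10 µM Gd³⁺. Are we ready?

We are trusting Gd³⁺ as others trusted Smad6 and mirin, so what corresponds to Nodal, or to restart? In neocortical neurons, it is probably an outward current, recruited by low divalents and also blocked by Gd³⁺. Unlike those examples, it opposes the target, making NALCN look smaller. In hippocampus this is only a suspicion, but caesium isn't known to prevent it.

So add steps from −100 to −50 mV, with leak subtraction off, and plot the Gd³⁺-sensitive gain. If it's a straight line heading for zero near 0 mV, keep your plan. If it reverses far below that, use −100 mV, provided current divided by voltage has flattened there, and multiply by 0.7 for the driving force at rest. Call that a rough figure and never a ceiling, because NALCN in cell lines can conduct less well when hyperpolarized.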